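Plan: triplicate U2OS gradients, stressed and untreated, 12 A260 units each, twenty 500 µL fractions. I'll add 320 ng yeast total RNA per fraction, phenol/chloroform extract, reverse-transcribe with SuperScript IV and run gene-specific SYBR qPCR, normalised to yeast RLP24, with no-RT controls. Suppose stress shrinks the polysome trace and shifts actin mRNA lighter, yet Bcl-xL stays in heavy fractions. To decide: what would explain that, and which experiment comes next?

I first wonder what the sucrose does besides separating particles. Dense fractions can extract poorly or invert the phenol phases, so I'd dilute them. The yeast RNA goes in beforehand and shares those losses, while also acting as carrier. Could its RLP24 primers see the human homologue? Sequence divergence makes that unlikely, and an unspiked fraction would settle it. Actin moving lighter in the same extracts also argues against a general recovery artefact.

Next I consider the magnesium and any cycloheximide, which preserve ribosomes on mRNA whether they were moving or stalled. The gradient also carries large ribosome-free complexes into heavy fractions. Either would have to hold much of the Bcl-xL message to explain this pattern. That is possible under stress, although continued initiation is the simpler reading.

I'd therefore favour selective maintenance of Bcl-xL translation while general initiation falls. My next experiment would be a brief puromycin treatment of stressed and untreated cells, before any cycloheximide, followed by identical gradients. A shift of Bcl-xL to light fractions would support active ribosomes, whereas persistence despite polysome collapse would suggest stalled ribosomes or another heavy complex. If it shifts, I'd confirm synthesis by pulse labelling and immunoprecipitation before investigating a mechanism such as internal initiation.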